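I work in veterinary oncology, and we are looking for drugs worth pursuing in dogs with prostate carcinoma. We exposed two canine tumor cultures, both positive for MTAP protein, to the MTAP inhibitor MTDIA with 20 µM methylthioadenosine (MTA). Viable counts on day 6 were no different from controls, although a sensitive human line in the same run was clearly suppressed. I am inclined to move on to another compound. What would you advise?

Give both cultures at least 12 days before deciding. Human prostate cells can appear indifferent on day 6 yet have nanomolar IC50s by day 12, possibly because increased MTAP initially shields them. Your human control cannot reveal how quickly dog cells respond.

Repeat the titration, supplying fresh medium, drug and 20 µM MTA every other day. Count and expand every fourth day, accounting for discarded cells and normalizing to MTA alone. Canine timing needs establishing, so follow any declining IC50 until it stabilizes. Move on only if the curves remain flat throughout.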